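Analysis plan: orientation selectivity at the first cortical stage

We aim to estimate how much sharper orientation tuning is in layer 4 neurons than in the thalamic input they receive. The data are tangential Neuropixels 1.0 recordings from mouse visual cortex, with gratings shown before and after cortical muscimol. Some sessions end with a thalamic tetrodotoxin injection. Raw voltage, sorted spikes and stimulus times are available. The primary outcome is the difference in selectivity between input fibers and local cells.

Unit identity will be settled first, because it determines both sides of the comparison. We will not require axons to maintain their rate. Cortical muscimol can remove about 80% of their firing, so that requirement would put real inputs into the cortical group.

1. Curation will retain small, multipeaked and spatially broad clusters.
2. We will average up to 50,000 raw spikes per unit, correct channel sampling offsets, and clip the display near 5 µV. Candidates must show a brief spike, then a second peak exceeding 1 ms and 10 channels.
3. For stable waveforms surrounded by nearly silenced neurons, we will compute post-muscimol rate divided by baseline. Candidates clearly outlasting their neighbors become putative axons. Rough expectations are 0.2 versus 0.02, but no validated cutoff exists.
4. Loss of the remaining spikes after thalamic tetrodotoxin will count as confirmation. Discordant units will remain unassigned.

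Selectivity will then be compared using pre-drug trials only. Because evidence across laboratories is mixed, the analyst must check suppression in confirmed axons and repeat the comparison with those as the only inputs.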